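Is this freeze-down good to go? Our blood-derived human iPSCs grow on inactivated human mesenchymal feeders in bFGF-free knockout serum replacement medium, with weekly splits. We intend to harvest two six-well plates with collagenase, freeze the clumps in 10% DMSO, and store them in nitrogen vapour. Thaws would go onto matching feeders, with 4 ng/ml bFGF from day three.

Best answer: Your maintenance and your freezing come from different traditions. When the support around cells changes, familiar ways of helping them can turn into handicaps, and the cells tend to get the blame.

Both the clumps and the bFGF could make your line look like a poor freezer. In your system, Accutase single cells outyield collagenase clumps after thawing, possibly through greater numbers and more even cryoprotection. Added bFGF inhibits single-cell colony formation, and a two-day delay only partly rescues it.

Dissociate with 1 ml of Accutase per well for around nine minutes at 37°C, then dilute, strain, pellet, and freeze one well per vial. Omit bFGF for the whole recovery. As the evidence is modest, compare this with your clumps first, using triplicate recovery wells, and choose by undifferentiated colonies per harvested well at day 12.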